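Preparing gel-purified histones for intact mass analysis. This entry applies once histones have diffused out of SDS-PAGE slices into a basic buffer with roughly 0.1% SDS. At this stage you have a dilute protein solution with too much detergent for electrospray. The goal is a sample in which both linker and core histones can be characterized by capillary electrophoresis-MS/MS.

Most people reach for acetone precipitation, but here it can erase the H1 signal and add +98 Da satellites, probably because acetone forms reactive condensation products in base. Chilling or hurrying is no dependable remedy.

1. Drip in one-third volume of 100% (w/v) trichloroacetic acid (TCA) and invert. About 25% TCA recovers H1 along with the core histones.
2. Allow 30 minutes on ice for precipitation, spin (10,000 × g, 10 minutes, 4 °C), and discard the supernatant.
3. Rinse away residues twice with 500 µL of ice-cold acetone (16,000 × g, 5 minutes, 4 °C). The pellet's acidity should limit side reactions.
4. Air-dry for 20 minutes, dissolve in 100 µL of LC-MS water, and vacuum-dry to eliminate acetone.
5. Take up in 50 mM ammonium acetate, pH 9. Adding this last keeps base and acetone apart.

Supporting data are sparse, so check processed against untreated five-histone standard for H1 retention and new satellites. TCA favors H1 over H4, so family ratios need recovery correction.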